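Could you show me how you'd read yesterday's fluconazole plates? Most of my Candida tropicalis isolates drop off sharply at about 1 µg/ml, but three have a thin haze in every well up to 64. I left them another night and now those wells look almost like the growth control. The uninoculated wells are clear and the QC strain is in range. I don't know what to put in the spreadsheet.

This looks like trailing, which is common with C. tropicalis and fluconazole. Use the 24-hour reading, taking the lowest concentration that reduces growth by at least 50% against the control and ignoring the haze above it. Trailing wells often fill in by 48 hours.

If those three also dropped at 1, enter "MIC 1 µg/ml at 24 h, susceptible, trailing", with the later growth as a comment. CLSI calls 2 or below susceptible and 8 or above resistant.

If yesterday's notes can't establish that drop, enter "repeat pending". Retest from fresh, pure cultures and read at 24 hours, comparing against a resuspended control diluted with an equal volume of medium. Wells still cloudier than that at 4 µg/ml and above suggest real resistance, which merits reference laboratory confirmation.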